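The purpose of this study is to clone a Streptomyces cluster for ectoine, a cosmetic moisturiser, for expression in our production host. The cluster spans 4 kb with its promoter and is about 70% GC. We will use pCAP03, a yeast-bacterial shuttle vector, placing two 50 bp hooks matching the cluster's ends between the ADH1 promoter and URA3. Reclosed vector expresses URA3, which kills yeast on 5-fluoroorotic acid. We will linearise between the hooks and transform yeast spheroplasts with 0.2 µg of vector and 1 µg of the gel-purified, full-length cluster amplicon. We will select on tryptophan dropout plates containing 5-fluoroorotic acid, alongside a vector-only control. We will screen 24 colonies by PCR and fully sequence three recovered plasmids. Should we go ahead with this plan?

The main source of empty clones would be vector that recloses and still survives on 5-fluoroorotic acid. Counterselection is never perfect, since end joining can disrupt URA3 expression and the gene occasionally mutates. That background matters when the target is a rare fragment in genomic DNA, but you are supplying it purified. One microgram of a 4 kb amplicon is about 0.4 picomoles, roughly a tenfold or greater molar excess over your vector. Yeast strongly favours homologous recombination, and nearly every insert carries both matching ends, so correct products should comfortably outnumber escapees. Any uncut vector should mostly be killed, and your vector-only plate will reveal what remains.

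The high GC content could encourage mispairing or make the hooks less efficient. However, 50 bp is ordinarily enough for yeast recombination, 4 kb is a small insert, and there is almost no competing DNA to capture. Even if only a quarter of colonies were correct, the chance of finding none among 24 would be about one in a thousand, and you would expect six positives.

PCR errors are the next consideration, because gel purification selects for length and does not remove point mutations. Assuming a proofreading polymerase with about one error per million bases per doubling, 25 doublings across 4 kb would leave roughly a tenth of molecules altered. Even if the GC-rich template raised that to a third, all three sequenced plasmids would be faulty only about four percent of the time, and you would see the errors before using them. Toxicity during cloning is also unlikely to select for damaged inserts, since a Streptomyces promoter should work poorly in yeast and ectoine is a benign compatible solute.

Yes, go ahead as planned. The abundant, purified insert keeps these imperfections small, and your existing control, colony screen and full sequencing cover the failures that could plausibly occur. I am confident that you have a very good chance of recovering a correct clone.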